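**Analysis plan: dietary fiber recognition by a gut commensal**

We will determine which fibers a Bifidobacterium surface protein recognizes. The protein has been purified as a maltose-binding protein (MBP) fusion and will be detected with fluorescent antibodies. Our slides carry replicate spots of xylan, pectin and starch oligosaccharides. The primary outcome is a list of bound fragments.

The starch oligosaccharides are ligands for MBP itself and can retain it even in 10 mM maltose. We will therefore compete with maltotriose, which binds about sixfold more tightly, using 10 mM during a 15-minute preincubation, binding and detection, and 1 mM in each wash. Because this recipe has limited validation, matched MBP-only slides must show starch signals without competitor and none with it. Hits must be positive across replicates and absent from the blocked control. Negative starch spots will be recorded as unresolved, since maltotriose might also inhibit our protein.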